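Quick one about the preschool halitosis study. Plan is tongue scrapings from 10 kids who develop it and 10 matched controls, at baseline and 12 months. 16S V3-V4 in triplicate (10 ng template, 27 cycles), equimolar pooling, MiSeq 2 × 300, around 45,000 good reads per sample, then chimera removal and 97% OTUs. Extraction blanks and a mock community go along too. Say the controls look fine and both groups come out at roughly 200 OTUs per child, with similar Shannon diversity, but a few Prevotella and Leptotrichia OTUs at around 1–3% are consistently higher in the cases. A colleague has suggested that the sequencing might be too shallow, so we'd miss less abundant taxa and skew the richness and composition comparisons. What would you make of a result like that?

I'll put numbers on the depth concern first. At 45,000 reads, an OTU at 1–3% gets about 450–1,350 reads, so counting error is roughly 3–5% of its value, far below the usual variation between children. Even a taxon at 0.01% yields four or five reads and is seen about 99% of the time. Detection becomes patchy at a few thousandths of a percent, and such taxa barely affect Shannon diversity. They could add to richness, but comparing at equal depth applies the same limit to both groups.

Could the template run out before the reads do? Ten nanograms is roughly a few million bacterial genomes. Even if 90% were human DNA, 16S copies would comfortably outnumber reads, so I see no bottleneck there.

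I would take the result at face value: the groups have similar richness and diversity at this depth, with particular Prevotella and Leptotrichia OTUs relatively enriched in the children who develop halitosis. Rarefaction curves should help reassure your colleague, and deeper sequencing would mostly add very rare taxa and errors. The finding is an association, and if it is already present at baseline, it precedes the halitosis and suggests candidate early markers.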